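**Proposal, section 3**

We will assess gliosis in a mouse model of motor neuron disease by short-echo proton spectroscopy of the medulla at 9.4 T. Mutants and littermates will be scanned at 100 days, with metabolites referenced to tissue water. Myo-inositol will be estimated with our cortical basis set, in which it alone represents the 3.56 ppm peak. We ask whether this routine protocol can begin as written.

**Review**

Many readers would worry that creatine changes in degenerating tissue, but your water reference avoids that dependence.

My concern is that one peak is presumed to hold one substance in a new kind of sample. When an instrument cannot separate two species, the anticipated one absorbs the other's signal. Antibody fragments prepared from cattle plasma, for example, can look pure on a sizing column while similarly sized light chains travel inside the same peak.

Your possible passenger is glycine, a major inhibitory transmitter in the brainstem, whose singlet overlaps myo-inositol. The proposed fit could inflate myo-inositol and present a change in glycine as gliosis.

In mouse lumbar grey matter, glycine appears to dominate this peak, and it is the more plausible source of the increase in autoimmune encephalomyelitis. I would not assume dominance in the medulla, but please check before starting. Add glycine to the basis, extend the fit to 4.2 ppm, and compare residuals at 3.45–3.65 ppm with and without it. If it matters, the medullary fit should improve clearly while a hippocampal control changes little. State that myo-inositol will be called undetermined if its Cramér-Rao bounds mostly exceed about 15%, and reserve claims of gliosis for astrocyte and microglial staining.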